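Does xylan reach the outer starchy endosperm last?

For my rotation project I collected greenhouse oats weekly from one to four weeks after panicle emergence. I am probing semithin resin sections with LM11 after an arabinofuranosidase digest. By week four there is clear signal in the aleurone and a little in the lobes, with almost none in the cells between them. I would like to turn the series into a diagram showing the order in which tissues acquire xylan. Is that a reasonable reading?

Your series currently shows when xylan becomes accessible to the antibody, which can differ from when it is deposited. The gap at week four is especially suspect. Removing arabinose does little for the three or four cell layers just inside differentiated oat aleurone, whereas sodium hydroxide brings them up strongly. They probably carry acetylated xylan, and an arabinofuranosidase leaves those esters in place.

For every harvest, start by swelling a run of adjacent sections in 2 M urea for half an hour and washing it out thoroughly with PBS. Assign some to NaOH, some to your enzyme and some to buffer. If you can spare more, include lichenase, since mixed-linkage glucan can also get in the way.

Spend most of your effort on the NaOH condition. A sensible opening trial is 0.1 M for 30–60 minutes at room temperature, but test other concentrations and times. You want the lightest treatment that takes labeling to its plateau while keeping sound sections on the glass.

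Next, wash everything to neutrality, for instance with three PBS changes of five minutes each. Block with 1% BSA in PBS for 30 minutes. Add LM11 in the same solution, allow at least one hour on the bench, and move the slides to 4 °C overnight before secondary detection. Include two controls on unmasked sections, one digested with xylanase and one given antibody premixed with wheat arabinoxylan. Both should be blank.

Compare tissue against matching tissue without changing acquisition settings, and draw the diagram from the NaOH slides. Onset may shift earlier, although walls that are still cellularizing may remain negative. Poor labeling of maternal tissue, or disagreement with chemical xylan measurements, is a reason to revisit the pretreatment.

Mark tissues simply as detected or undetected. The support here is qualitative microscopy, and because alkali also breaks ferulate links and opens the wall, a gain in signal cannot establish acetylation.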